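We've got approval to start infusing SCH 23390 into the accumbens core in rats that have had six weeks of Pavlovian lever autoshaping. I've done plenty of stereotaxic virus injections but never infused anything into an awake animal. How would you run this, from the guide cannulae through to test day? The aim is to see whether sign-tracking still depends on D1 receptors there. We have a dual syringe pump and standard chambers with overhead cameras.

I'd implant bilateral 26 gauge guides at roughly AP +1.7, ML ±1.8 and DV −5.0 mm from skull, with 33 gauge injectors projecting 2 mm. Secure with screws and cement, fit dummies, and allow a week's recovery. Restore baseline, practise gentle restraint daily, and give one habituating saline infusion.

Counterbalance saline, 0.3 and 1 µg per side, with two drug-free sessions between. Infuse 0.5 µl over two minutes, watching a bubble in each line to confirm flow. Leave injectors another minute and test ten minutes later.

Score lever contacts, latency and magazine entries, using video and pellet collection to check motor function. Include locomotion between trials, since well-trained actions, even pellet collection, may resist dopamine blockade. Less movement with intact sign-tracking would suggest the drug was active. Examine the earliest trials separately, since immediate deficits suggest impaired expression. If sign-tracking holds, try 3 µg before concluding independence, then verify placements histologically.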